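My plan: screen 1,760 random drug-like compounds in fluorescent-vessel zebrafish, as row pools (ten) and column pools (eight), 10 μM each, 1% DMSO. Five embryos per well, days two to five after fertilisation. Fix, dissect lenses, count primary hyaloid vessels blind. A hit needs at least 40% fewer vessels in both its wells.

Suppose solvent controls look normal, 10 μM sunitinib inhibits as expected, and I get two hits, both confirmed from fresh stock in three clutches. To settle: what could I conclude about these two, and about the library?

Let's draw the grid: 176 row pools and 220 column pools, with each compound meeting nine companions in one well and seven in the other. DMSO, fixation and dissection are shared with our controls, so their effects should cancel. The companions don't cancel, because neither vehicle nor sunitinib has any.

Could a companion mask a true inhibitor? It would have to oppose its action, or keep it out of the embryo, enough to pull the reduction below 40%. Since we require both wells, one such encounter loses the hit. But strong antagonism between random compounds should be uncommon. To lose half our inhibitors, roughly 4% of companions would each have to block a given active, which is implausibly high. Borderline inhibitors are more easily lost, as they must clear the cutoff twice.

A toxic companion is a likelier way to lose one. If, for illustration, 1% of compounds killed the embryos, about 15% of actives would land in at least one unreadable well. That loss is visible, though, so we can count those compounds as untested and rerun them. It limits our coverage without undermining the hits we found.

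Could companions have created our two hits? Fresh stock tested singly removes that difference, leaving compound against matched solvent in three clutches. We should still look at eye size and general health before calling the effect selective for vessels.

So we have two real, reproducible inhibitors of hyaloid vessel development at 10 µM in zebrafish, worth taking into dose response, with their targets and mammalian activity still unknown. The library gave a confirmed hit rate of 2 in 1,760, about 0.11%, under this design. It contains at least two actives, and strong, tolerated inhibitors appear rare, but we haven't shown that the other 1,758 are inactive. If we want more, we should start with unreadable pools and positive wells that lacked a matching row or column.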